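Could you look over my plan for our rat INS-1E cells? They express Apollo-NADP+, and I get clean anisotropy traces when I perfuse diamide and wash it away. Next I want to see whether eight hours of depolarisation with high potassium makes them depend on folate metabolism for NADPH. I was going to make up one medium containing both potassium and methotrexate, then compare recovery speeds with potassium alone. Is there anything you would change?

Keep the eight hours of potassium, but spike in methotrexate at hour seven. Present throughout, it can erase the effect you want, possibly by inhibiting NAD kinase so that stress never enlarges the NADP+ pool.

Then compare where recovery ends. Subtract pre-diamide anisotropy from the final washout value, leaving the fitted plateau free. Folate dependence should give a more negative value than vehicle, even with an unchanged half-time.

The mechanism is inferred and the timing may differ with potassium, so pilot late addition alongside your combined medium.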